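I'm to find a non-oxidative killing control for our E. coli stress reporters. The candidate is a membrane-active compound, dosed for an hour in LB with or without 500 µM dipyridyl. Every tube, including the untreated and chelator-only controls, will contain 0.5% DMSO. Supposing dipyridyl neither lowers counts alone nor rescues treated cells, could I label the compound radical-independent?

Solvent toxicity is the obvious worry, but DMSO is matched throughout. What bothers me is relying on a blocker whose effect I never measure. Injured cells may respond to it differently from healthy ones, so it could fail to block, or add damage of its own.

My chelator-only tube speaks only for intact cells. If radicals persist in the combined treatment, I could adopt an oxidative killer as our non-oxidative standard.

Dipyridyl that is harmless alone can raise the radical signal, DNA breakage and killing caused by a membrane-active compound. Results differ between labs, so I must check ours before labelling it.

I'll run solvent and compound with 0, 250 and 500 µM dipyridyl in three independent cultures, measuring colonies and hydroxyphenyl fluorescein signal by flow cytometry, with no-dye controls. I'll also compare killing with and without oxygen, omitting the chelator. The label goes on only if killing persists with the signal back at baseline and is undiminished anaerobically.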